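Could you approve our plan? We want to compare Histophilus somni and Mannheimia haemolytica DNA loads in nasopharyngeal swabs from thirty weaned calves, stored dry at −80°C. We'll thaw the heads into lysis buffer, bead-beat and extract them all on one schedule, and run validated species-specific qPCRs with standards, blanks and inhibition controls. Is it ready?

A shared schedule for two unlike organisms made me pause, since a time limit that suits the quicker process can make the slower one seem not to happen. Enzymologists see this when an inhibitor that takes hours to become permanent is tested early and labelled reversible.

With your pair, the risk arises during enrichment in aerated glucose broth. M. haemolytica finishes increasing at about 8 hours, while H. somni appears to peak near 14, so an early harvest understates it.

But that requires the bacteria to be multiplying, and yours go from the freezer into lysis buffer. Neither gets a chance to outgrow the other, and there is no later peak to wait for. You'll be measuring DNA that was already on the swab. Go ahead with the single extraction schedule, and read each species against its own standard curve.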